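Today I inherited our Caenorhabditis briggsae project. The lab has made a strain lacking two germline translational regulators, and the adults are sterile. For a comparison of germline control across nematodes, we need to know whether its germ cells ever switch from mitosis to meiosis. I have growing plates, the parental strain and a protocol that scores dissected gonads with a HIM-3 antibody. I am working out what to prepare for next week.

My main concern is that an empty HIM-3 channel would have two explanations: the cells never entered meiosis, or they entered without the marker. Loss of RNA regulators can produce the second outcome, as it does in C. elegans gld-1 gls-1. That is known from a single allele combination, and even related genotypes are poor guides, so I must test our strain directly.

1. I will confirm that the antibodies give the expected patterns in wild-type C. briggsae. The SUN-1 antibody has to be phospho-specific, since total SUN-1 is present before meiosis.

2. I will dissect young adults about 24 hours after mid-L4 and stain for phospho-SUN-1 and REC-8, with DAPI. I will test HIM-3 too, in a separate batch if necessary.

3. Wild type goes alongside every batch, and a germ cell antigen will confirm penetration in the mutant. Neither proves that the mutant expresses HIM-3. C. elegans gld-3 nos-3 can show me a true negative, whereas gld-2 gld-1 often has some entry.

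4. Starting at the distal tip, I will look for a boundary where nucleoplasmic REC-8 drops strongly and nuclei become crescent-shaped. Some REC-8 should remain on chromosomes.

5. I will call a gonad positive if nuclei beyond that boundary have envelope phospho-SUN-1, with or without HIM-3. Isolated stained nuclei could be mitotic and will not count. I will not demand pachytene or gametes, because cells may abandon meiosis after starting.

6. I will call it negative if nucleoplasmic REC-8 persists throughout, with neither meiotic morphology nor meiotic staining. If REC-8 and shape suggest entry but a marker is missing, I will try an independent marker before deciding.

7. I will report the positive fraction and the markers for each genotype, claiming entry only.

Agreement among independent readouts will decide the answer. If HIM-3, REC-8 and DAPI all agree, that stain will do for later work.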